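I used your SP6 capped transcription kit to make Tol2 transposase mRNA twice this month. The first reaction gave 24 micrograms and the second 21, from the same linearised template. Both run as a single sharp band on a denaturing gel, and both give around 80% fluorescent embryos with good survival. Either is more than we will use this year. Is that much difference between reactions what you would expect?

Yes, that's normal. A difference of about 13% is easily explained by pipetting, recovery during cleanup and measurement, and both yields are good for a standard 20 microlitre capped SP6 reaction. The sharp bands and matching injection results show that both batches are working, so there's nothing to change.

To keep them that way:

- Store them at minus 80 °C in single-use aliquots of 1 to 2 microlitres to avoid repeated thawing.
- Dilute each batch according to its own concentration, so the dose stays the same, typically about 25 pg per embryo.
- Run an aliquot on a gel if injection efficiency ever drops.

You can use the two interchangeably.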